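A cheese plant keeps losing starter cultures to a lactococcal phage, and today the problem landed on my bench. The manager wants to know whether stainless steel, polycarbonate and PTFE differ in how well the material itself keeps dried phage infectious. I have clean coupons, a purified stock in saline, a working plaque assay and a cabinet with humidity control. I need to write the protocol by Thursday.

The standard design puts an identical drop on every coupon, but that would crowd the phage into a small spot on PTFE and spread it wider on clean steel. Crowded deposits remain detectable longer, so PTFE could look protective purely because liquid beads on it.

I need equal PFU per wetted square millimeter. I'll measure footprints from scaled photographs, then try spreading one dose and volume over equal marked areas. If the liquid pulls back, I'll use plain drops with concentration = target density × footprint / drop volume, starting several logs above detection. Half the footprint then gets half the phage, and I'll report the unequal doses and drying times.

I'll also run each material at a tenth of that density, in the same cabinet, and compare times to a common detection limit. Differences remaining at matched density would suggest other material effects.

The support for this comes from glass and coated glass, without milk residue. I'll therefore check on steel that two different doses at equal density last about equally long.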